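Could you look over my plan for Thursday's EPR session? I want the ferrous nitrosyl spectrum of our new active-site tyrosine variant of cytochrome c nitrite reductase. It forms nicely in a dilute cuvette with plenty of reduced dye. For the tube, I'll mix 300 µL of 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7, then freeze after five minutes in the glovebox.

Add an NO donor and freeze much later. The nitrosyl leaks NO, and two equivalents of dye cannot keep rebuilding it. Excess NO reverses that loss and can double or triple occupancy, to nearly full.

Let your mixture reduce for 30 minutes. Add DEANO (diethylamine NONOate) to 1.8 mM from an anaerobic 20 mM stock at pH 11 or above, cap, and freeze anaerobically 60 minutes later. Variants can need over an hour, probably because slow proximal ligand loss pulls an unfavorable reduction forward. These times are provisional, so confirm that your heme spectrum plateaus.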